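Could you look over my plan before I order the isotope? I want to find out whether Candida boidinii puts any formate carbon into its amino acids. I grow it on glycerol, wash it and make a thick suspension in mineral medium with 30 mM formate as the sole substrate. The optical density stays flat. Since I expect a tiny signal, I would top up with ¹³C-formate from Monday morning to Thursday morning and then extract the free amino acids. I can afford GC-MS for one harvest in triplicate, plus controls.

The enrichment of a free amino acid reflects a balance between labelled carbon arriving from the tracer and unlabelled carbon recycled from biomass. Formate yields just one NADH when oxidised, so your cells may starve and stop assimilating while recycling continues. By Thursday, Tuesday's signal could have faded despite every top-up.

Harvest on Tuesday, at about 24 hours. Measure residual formate whenever you feed, every 5 to 12 hours. Subtract each reading from the concentration just after the preceding feed, then divide by elapsed time and cell density. If that rate plunges earlier, harvest immediately.

Treat unlabelled-formate controls identically. Quench in 60% methanol at about −27 °C, filter quickly and extract in hot 75% ethanol. After correcting for natural isotopes outside each metabolite's own carbons, look for a lower M+0 fraction than in controls, starting with serine and methionine. Controls should match theory within 5%, and the decrease must exceed their error and replicate scatter.

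This timing rests on limited evidence from Komagataella, and starvation is an inference. When funds allow, check Candida with a later harvest too.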